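A label is known to be specific only among the cells and conditions in which it has been tested. Fluorescent capsule sugars, for example, can identify B cells that recognise pneumococci. When the approach is extended to group B Streptococcus, additional B cells stain, probably because their Siglec receptors bind sialic acid in these capsules. Even demanding two probe colours fails to exclude them. A double requirement offers no protection against a bystander that meets both halves.

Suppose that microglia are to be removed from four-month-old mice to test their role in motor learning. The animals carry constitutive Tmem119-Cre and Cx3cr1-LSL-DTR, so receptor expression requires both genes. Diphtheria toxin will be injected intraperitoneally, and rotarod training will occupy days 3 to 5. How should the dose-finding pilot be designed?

This double requirement is being applied well outside the brain, where it was justified. Cells elsewhere that fulfil it will be exposed too, and microglia will receive the credit for whatever those cells do. The two genes correspond to the two colours, although the mechanism differs: the bystanders here really express the markers, so there is no stray binding to block.

They are adult lung interstitial macrophages. In this cross, 50 ng depletes them within a day, whereas microglial reduction is established at about ten times that amount.

The pilot should therefore draw its tissue list from an organism-wide survey of both genes. Test 0, 50, 150 and 500 ng alongside toxin-treated littermates lacking the receptor. Harvest on days 1, 3, 5 and 7, and obtain absolute counts of CD64-positive interstitial macrophages after setting aside the CD11c-high alveolar cells.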